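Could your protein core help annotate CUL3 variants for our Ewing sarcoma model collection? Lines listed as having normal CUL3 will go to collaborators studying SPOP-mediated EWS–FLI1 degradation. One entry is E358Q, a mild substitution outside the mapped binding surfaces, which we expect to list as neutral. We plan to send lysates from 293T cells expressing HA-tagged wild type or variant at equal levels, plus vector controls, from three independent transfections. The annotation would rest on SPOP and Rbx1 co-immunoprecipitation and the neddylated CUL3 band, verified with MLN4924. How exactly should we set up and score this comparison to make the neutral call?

E358Q removes a charge in the cullin stalk, between the SPOP-binding end and the Rbx1-binding end. It may well be harmless, but would your assays notice if it weren't? Both ends could bind normally, and neddylation could proceed, while the stalk positions the substrate poorly for ubiquitin transfer. MLN4924 confirms that the upper band is neddylated CUL3, without showing that the ligase works.

The amounts matter too. Overexpression can drive binding toward saturation and hide a severalfold loss of affinity. Degradation, meanwhile, depends on building a ubiquitin chain before the substrate leaves or deubiquitinases trim it. If this route dominates turnover, halving its rate could nearly double EWS-FLI1 while all three readouts look normal. Your collaborators depend on precisely that rate, and 293T lysates contain no EWS-FLI1. Simply adding the substrate leaves another problem, because endogenous CUL3 could cover for a weak variant.

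I would therefore base the call on a rescue experiment. Deplete endogenous CUL3 in 293T cells, coexpress SPOP and tagged EWS-FLI1, and restore depletion-resistant wild type or E358Q at matched, near-endogenous levels, alongside vector. In each of your three transfections, run a cycloheximide chase at roughly 0, 2, 4 and 8 hours, adjusting the window to capture wild-type decay. Quantify within the linear range against total protein and fit decay rates. The assay counts only if wild type clearly accelerates loss over vector and MLN4924 blocks that effect.

Subtract the vector rate, then express the variant's rate as a fraction of wild type's. Fix the neutral margin beforehand, say 0.7 to 1.4, and require the confidence interval to fit inside it, which may take more replicates. Report SPOP and Rbx1 per unit of precipitated HA, and the neddylated fraction, as supporting data.

I can't predict that E358Q is defective, but I'm confident the original panel could miss a relevant defect. List it as function undetermined, and keep that line out of the normal set until it rescues degradation.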